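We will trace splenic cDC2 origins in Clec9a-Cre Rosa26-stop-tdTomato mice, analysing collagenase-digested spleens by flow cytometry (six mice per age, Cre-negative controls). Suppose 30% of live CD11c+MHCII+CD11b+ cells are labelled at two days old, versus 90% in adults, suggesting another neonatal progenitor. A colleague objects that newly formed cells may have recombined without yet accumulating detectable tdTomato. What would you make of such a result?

I start with what this fate map relies on in adults: precursors express Clec9a long enough to recombine the reporter and turn red before becoming cDC2. Could neonatal cells outrun it? Cre begins acting in progenitors, roughly days before the mature phenotype appears, whereas bright tdTomato should be detectable within roughly a day of recombination. For lag to explain 30% versus 90%, two-thirds of the cells destined to be red would have to sit in that short window, already expressing CD11c and MHCII. Even in a rapidly growing spleen, I find that unlikely, and I would expect a conspicuous smear of dim cells.

Less efficient recombination is a separate possibility. On a simple constant-rate model, though, neonatal precursors would need roughly sixfold less Cre exposure. That is a large change, although these percentages alone cannot exclude it.

I also wonder whether the adult gate transfers, since neonatal macrophages and monocyte-derived cells could dilute the labelled population. They would need to make up two-thirds of the gate to explain everything. A partial contribution is more plausible, and CD64, F4/80 and CD26 staining would measure it.

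I would read the result as good evidence that many neonatal cDC2-like cells arise without the adult history of Clec9a expression, consistent with another progenitor, though it does not identify one. To answer the colleague directly, I would sort the negative cells and test for the recombined allele by PCR, expecting most to be unrecombined.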